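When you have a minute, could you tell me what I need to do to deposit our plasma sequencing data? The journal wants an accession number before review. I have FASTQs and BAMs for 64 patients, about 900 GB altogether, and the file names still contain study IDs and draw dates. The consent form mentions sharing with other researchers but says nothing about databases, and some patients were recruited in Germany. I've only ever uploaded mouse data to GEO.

You'll need a controlled-access archive, and I'd use the European Genome-phenome Archive (EGA). Human reads can identify people, so they shouldn't go into GEO or open SRA. dbGaP is the usual choice if the work is NIH-funded, and the German archive GHGA is worth asking if those patients' data must stay in Germany.

Before uploading anything, send the consent forms to your ethics committee and data protection officer, and involve the German site. Sharing with other researchers may cover controlled access, but that is their decision. Coded genomic data still fall under GDPR, so ask specifically about archiving and access from outside the EU. If some patients aren't covered, you may need to reconsent them, or deposit the rest and explain the restriction.

Meanwhile, request an EGA submitter account and get your institution started on the paperwork, including the data processing agreement. You'll also need a data access committee to review requests and a data access agreement for recipients. Your institution may already have both.

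Rename the files with new random IDs, keep the key locally, and replace draw dates with days from baseline. Check the BAM headers and read group tags too, because old names survive in the @RG and @PG lines. FASTQs alone are generally enough and will cut the upload considerably. Encrypt and upload following EGA's current instructions, keeping checksums and trying one sample first. Then register the study, samples, experiments and runs, and link them into a dataset under your access policy. The paper cites the EGAS study and EGAD dataset accessions.

Allow several weeks to a few months, mostly for approvals, and write to the editor now. You can usually get a study accession before the upload is complete, and journals will often proceed with that or with confirmation that deposition is underway. Ask whether reviewers need the raw reads, since summary results may be enough.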